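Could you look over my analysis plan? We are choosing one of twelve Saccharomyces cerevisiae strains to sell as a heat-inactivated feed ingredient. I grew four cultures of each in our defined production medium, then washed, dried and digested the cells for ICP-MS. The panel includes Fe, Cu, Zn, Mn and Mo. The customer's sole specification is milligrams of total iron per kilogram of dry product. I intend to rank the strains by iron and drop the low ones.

Rank them by measured iron per dry mass, just as you propose. Iron readings can mislead when they are used to infer whether uptake works, because yeast in sufficient medium may maintain normal iron despite a transport defect. For that question, raised molybdenum is a useful, though tentative, extra clue. Your specification is total iron itself, which the instrument measures directly. A strain that meets it does so whichever transporters it used.

1. Subtract digestion blanks, and verify recovery with a certified reference material.
2. Make sure the facility controls the argon oxide interference on iron, for example with a collision cell.
3. Calculate Fe in mg/kg as digest concentration in mg/L, multiplied by digest volume in liters and any dilution factor, divided by dry mass in kg.
4. Report each strain's mean and confidence interval across its four cultures, and drop those below specification.
5. Confirm the leaders at production scale, with the washing and drying that the real product will receive.

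The other elements need no weight in this ranking.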